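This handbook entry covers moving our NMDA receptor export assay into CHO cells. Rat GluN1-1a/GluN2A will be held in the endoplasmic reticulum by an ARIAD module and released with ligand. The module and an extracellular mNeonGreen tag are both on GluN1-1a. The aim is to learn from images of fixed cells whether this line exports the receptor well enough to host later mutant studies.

1. Do not reject the line on Golgi overlap alone. In HEK293 cells, this receptor reaches the surface in about an hour with no detectable Golgi accumulation. Findings vary among laboratories, and CHO cells need their own check.
2. Add 1 µM ligand and sample wild type at 0, 15, 30 and 60 minutes, to cover both transit and arrival.
3. Divide mean receptor intensity inside a GM130 Golgi mask by that outside. Include GluN1/GluN3A, which accumulates there in HEK293 cells, to test whether you can detect enrichment.
4. Stain parallel, unpermeabilized coverslips with anti-mNeonGreen and a spectrally distinct secondary. Divide background-subtracted staining by native mNeonGreen to correct for expression. This reports delivery whatever the route.
5. Include untreated cells and ligand-treated cells expressing tagged GluN1-1a alone. Both should be essentially blank at the surface, showing that delivery requires release and a partner subunit.
6. Troubleshoot release and staining if GluN1/GluN3A stays flat or nothing surfaces, since a technical failure can resemble retention.
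7. Judge the line by ligand-dependent surface delivery, adding colocalization only if the GluN1/GluN2A Golgi signal rises.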